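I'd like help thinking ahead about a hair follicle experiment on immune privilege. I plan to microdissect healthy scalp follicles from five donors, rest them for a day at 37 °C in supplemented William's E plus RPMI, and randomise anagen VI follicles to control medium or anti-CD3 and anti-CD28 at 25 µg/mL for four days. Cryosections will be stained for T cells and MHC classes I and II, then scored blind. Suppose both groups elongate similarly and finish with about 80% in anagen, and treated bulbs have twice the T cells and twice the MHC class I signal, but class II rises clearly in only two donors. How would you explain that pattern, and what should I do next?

Your follicles bring resident T cells with them, so the antibodies have a real target. With no blood supply, extra bulb T cells must come from local proliferation, better survival or movement along the follicle. Dissection, culture medium and freezing can affect staining, but both arms share those steps.

The antibody stocks are not shared, and at 25 µg/mL any azide or endotoxin comes along too. Could toxicity or early catagen be raising MHC? To double the signal, injury or regression would have to be widespread in treated follicles. Similar elongation and 80% anagen in both arms argue strongly against that. Endotoxin could stimulate cells without slowing growth, but is unlikely to dominate with culture-grade antibodies.

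The antibodies also stay in the tissue. If they are mouse IgG, an anti-mouse secondary could detect them, and bound anti-CD3 could mask your staining epitope. However, masking would lower the T cell count, and retained IgG should mainly mark T cells and Fc receptor-bearing cells, rather than double the signal across bulb epithelium. A secondary-only stain of treated sections will check this cheaply.

I would read your pattern as resident T cell activation causing partial loss of immune privilege, probably through interferon-gamma, without measurable growth damage by day four. Class I responds readily, whereas epithelial class II needs CIITA induction and generally stronger or longer exposure. A clear rise in only two donors therefore fits differences in T cell content or cytokine output. It does not yet show autoimmune attack.

Next, measure interferon-gamma and CXCL10 in the medium and see whether the two class II responders are highest. Co-stain CD3 with Ki-67, and class II with keratin and CD45 to identify its source. Then repeat with isotype controls, interferon-gamma blockade and an interferon-gamma-only arm. Blockade should prevent the MHC rise, while direct cytokine will show whether the other donors can induce class II.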